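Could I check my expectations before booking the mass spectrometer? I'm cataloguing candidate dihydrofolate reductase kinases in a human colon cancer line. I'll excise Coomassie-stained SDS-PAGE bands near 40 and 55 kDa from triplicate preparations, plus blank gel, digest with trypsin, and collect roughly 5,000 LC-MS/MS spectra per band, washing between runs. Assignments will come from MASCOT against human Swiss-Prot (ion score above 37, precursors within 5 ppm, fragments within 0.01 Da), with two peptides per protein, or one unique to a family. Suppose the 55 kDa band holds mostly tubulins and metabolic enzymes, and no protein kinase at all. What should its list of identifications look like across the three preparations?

With 5,000 spectra per band, chance matches are worth considering, but your filters leave little room for them. A 5 ppm window admits relatively few human Swiss-Prot peptides, and a wrong one will rarely score above 37 with fragments held to 0.01 Da. Two wrong peptides landing on one protein are rarer still. Your single-peptide allowance could admit an occasional stray, but protein kinases make up only about 2.5% of the database, so a false kinase is unlikely, especially one recurring across preparations. Carryover should also be minor given the washes, and the blank gel will reveal handling contaminants.

You should therefore get three similar lists dominated by alpha and beta tubulins and metabolic enzymes of roughly 50–60 kDa, each supported by many peptides, with no convincing protein kinase. Expect trypsin and keratins, shared with the blank, some ambiguity among tubulin isoforms, and a tail of faint proteins that come and go with precursor sampling. Pyruvate kinase, at about 58 kDa, may well appear, but it belongs with your metabolic enzymes. Inspect the spectrum behind any single-peptide hit you care about, and go ahead with the booking.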